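Can something added only to set the conditions change the outcome? Bacillus cultures buffered with plenty of MES can yield much less surfactin than those started at the same pH in MOPS. MES or an impurity may be responsible, but choosing it for the acidic flasks makes low pH look guilty. Whatever is present in quantity can have effects beyond its assigned job.

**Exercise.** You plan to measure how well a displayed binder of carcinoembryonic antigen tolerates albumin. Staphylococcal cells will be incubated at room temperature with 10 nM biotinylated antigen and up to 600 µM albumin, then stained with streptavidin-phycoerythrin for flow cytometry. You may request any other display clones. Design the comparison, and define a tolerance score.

**Solution.** One ingredient overwhelms the reactants, so it may do more than intended. MES is added to fix pH but also affects yield. Albumin is added as a possible competitor but can also affect signal. Unlike MES, it cannot be replaced, and its effect is upward, a finding based on little data and still unexplained. Scoring against the albumin-free tube alone could therefore overstate tolerance.

The increase appears in target binders only, so negative controls miss it. Request an unrelated binder of the same antigen that lacks albumin affinity, as well as the parental scaffold and an irrelevant binder. Run them all from zero to 600 µM, with several high points. After subtracting background and dividing by display level, calculate each antigen binder's fold change from zero albumin. Divide the candidate's value by the reference's. This score is approximate and unvalidated, but a value near one should mean that the candidate tolerates albumin as well as the reference does.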